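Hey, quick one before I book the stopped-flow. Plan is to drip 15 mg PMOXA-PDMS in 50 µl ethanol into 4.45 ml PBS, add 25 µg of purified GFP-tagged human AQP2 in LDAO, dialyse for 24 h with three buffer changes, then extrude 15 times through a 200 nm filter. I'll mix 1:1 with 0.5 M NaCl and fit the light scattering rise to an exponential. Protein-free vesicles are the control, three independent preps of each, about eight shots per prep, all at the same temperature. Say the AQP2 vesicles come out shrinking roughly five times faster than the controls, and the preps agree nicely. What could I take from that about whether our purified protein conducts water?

Let's start with what sets the rate. At a fixed osmotic gradient, it scales with water permeability divided by vesicle radius. If protein and detergent disturbed assembly, we could get smaller vesicles that shrink faster without any channels. But we would need about a fivefold smaller radius, say diameters of 40 nm against 200 nm. With protein at only one part in 600 by mass and identical extrusion, that is unlikely. Scattering also favours the larger vesicles in each prep.

Next, our controls lack LDAO, so could leftover detergent loosen the membrane? A small protein aliquot should bring little detergent relative to 15 mg of polymer. LDAO also has a fairly high critical micelle concentration, so dilution and 24 hours of dialysis should remove most of it. The remaining traces are unlikely to raise permeability fivefold.

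So we can take a reproducible fivefold increase as good evidence that the purified AQP2 fusion inserts and conducts water. It won't tell us the active fraction or the permeability per channel. Go ahead and book the instrument, add matching LDAO buffer to the controls, and measure sizes by dynamic light scattering if we want permeability values.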